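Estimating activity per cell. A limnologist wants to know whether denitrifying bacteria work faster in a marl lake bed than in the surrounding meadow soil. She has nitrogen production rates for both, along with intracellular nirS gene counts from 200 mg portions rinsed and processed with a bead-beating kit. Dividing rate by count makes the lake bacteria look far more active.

Her denominator comes from cells broken open among mineral particles. Even ordinary loads of matrix can remove more DNA than attached cells add, inflating activity per cell.

She should spike both materials with known numbers of gram-positive and gram-negative cells, wash the cells out, and compare replicate pellets lysed with and without the solids. Soil may gain from returned solids, while sediment can lose nearly everything. Experience varies between laboratories, so her own recoveries must decide. She should then re-extract each material by its better route and recalculate the rates.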